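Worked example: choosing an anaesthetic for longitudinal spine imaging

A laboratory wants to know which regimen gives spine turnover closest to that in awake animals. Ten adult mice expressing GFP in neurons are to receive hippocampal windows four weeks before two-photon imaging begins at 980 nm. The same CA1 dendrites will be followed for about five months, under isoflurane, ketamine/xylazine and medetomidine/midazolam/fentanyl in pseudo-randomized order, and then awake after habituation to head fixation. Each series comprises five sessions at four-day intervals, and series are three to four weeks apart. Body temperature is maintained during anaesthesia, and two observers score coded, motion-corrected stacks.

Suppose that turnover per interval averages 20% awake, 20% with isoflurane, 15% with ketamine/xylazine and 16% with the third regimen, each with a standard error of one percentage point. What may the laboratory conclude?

The obvious reading is that isoflurane matches the awake state, whereas the two injectable regimens lower turnover by four to five percentage points. Treating the means as independent, each difference has a standard error of roughly 1.4 points, so those reductions are about three standard errors or more.

The awake series always comes last, however, when the mice are older and have been anaesthetised fifteen times for imaging. Could that have shifted the baseline? For another regimen to be closest, the undisturbed awake value would have to be below 18%, meaning that age or earlier sessions had raised turnover. Ageing over these months should, if anything, lower it, as would any lingering suppression by the injectable drugs. Correcting for either would leave isoflurane closest. Moreover, weeks of recovery separate the series, habituation limits restraint stress, and the varied order spreads any drift among the three anaesthetics.

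The first reading therefore holds. Isoflurane gives turnover closest to that of awake mice, agreeing to within roughly three percentage points, and is the regimen to choose.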